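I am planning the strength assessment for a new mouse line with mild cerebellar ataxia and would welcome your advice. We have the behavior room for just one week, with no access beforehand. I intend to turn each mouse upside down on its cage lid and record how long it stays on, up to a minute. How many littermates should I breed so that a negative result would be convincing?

Lid times reflect both a mouse's ability and its choice of holds. Your mutants could equal controls by barely moving, catching their hind feet over the wires and winding their tails around them. No sample size would make that negative result convincing.

Since you cannot pilot, book two tests. Film the lid test and score those three behaviors. Then use a 3 mm rod above padding, where mice must hoist their hindquarters to travel. Record lifting, progress and falls over three 60-second attempts, and count reaching either post as a pass.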